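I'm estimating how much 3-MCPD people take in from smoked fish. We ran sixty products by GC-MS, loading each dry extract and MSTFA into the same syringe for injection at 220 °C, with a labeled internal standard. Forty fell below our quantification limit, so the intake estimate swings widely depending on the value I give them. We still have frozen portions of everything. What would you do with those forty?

Substituting half the limit is customary, but your limit may be needlessly high. MSTFA boils around 130 °C and probably exits your hot liner before silylation is done.

Try the inlet at 100 °C. Success varies among labs, so verify it against hotter and cooler settings using absolute areas. Expect only about a third of the fully derivatized response. Ramping from 60 to 250 °C at 2 °C/s, splitless for 120 seconds, may give about half.

Recalibrate, confirm the new limit with spiked fish, and remeasure those forty before estimating intake.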